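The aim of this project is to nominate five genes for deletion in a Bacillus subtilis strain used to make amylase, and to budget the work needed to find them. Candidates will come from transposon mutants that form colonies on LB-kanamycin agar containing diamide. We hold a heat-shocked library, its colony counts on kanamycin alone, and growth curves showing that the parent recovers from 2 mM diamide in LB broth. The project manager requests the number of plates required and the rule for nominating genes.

**Dose.** The budget and gene list both depend on first establishing a selective concentration on agar. At 2 mM, plates may stay empty and wrongly suggest that no useful genes exist. Broth cultures probably recover by jointly consuming diamide, which isolated cells cannot do against continued diffusion.

We will spread the heat-shocked library at screening density on fresh kanamycin plates with 0, 50, 100, 200, 300 and 400 µM diamide. We will adopt the concentration giving separate colonies without satellites after 40 hours at 37 °C. Roughly 200 µM is plausible, but this is unverified for our strain, and a twofold error either way can spoil selection.

**Budget.** Plates required will equal candidates wanted divided by pilot colonies per plate at that concentration. Cells screened will equal kanamycin-resistant CFU/mL × mL per plate × plates, an upper bound on independent insertions.

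**Nomination.** Every isolate will be retested in broth at 2 mM, since most will resemble the parent. We will map the fastest recoverers and nominate up to five genes whose clean deletions retain tolerance when tested at several doses. Amylase yield requires separate measurement.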